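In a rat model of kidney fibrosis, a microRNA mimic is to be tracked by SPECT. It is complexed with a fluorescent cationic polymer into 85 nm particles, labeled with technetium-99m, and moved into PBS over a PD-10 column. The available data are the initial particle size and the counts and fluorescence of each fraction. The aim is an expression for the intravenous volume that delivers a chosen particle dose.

Each fraction's signal is the sum of two possible contributions: intact particles at concentration S and aggregates at concentration A. Even if A starts at zero, desalting into PBS can make charge-bound complexes clump to micron size. Both forms carry dye and isotope, so the readings reflect S + A. Dosing on that sum supplies too few intact particles, along with clumps that may stop in the lungs.

The readings cannot separate S from A, but a pore between their sizes can. Pool the fractions where both signals peak and pass them through sterile 0.22 µm PVDF, allowing for a loss of roughly one fifth. With A now near zero, measure the filtrate concentration F against standards of the same particles. It follows that volume = dose per kilogram × rat mass ÷ F. Confirm that this volume is allowed and sufficiently radioactive.

Applying this to microRNA is an extrapolation from one siRNA platform. In a nonradioactive mock preparation, check recovery, look for one size peak with polydispersity under about 0.3, and confirm that a gel shows free RNA only with heparin.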